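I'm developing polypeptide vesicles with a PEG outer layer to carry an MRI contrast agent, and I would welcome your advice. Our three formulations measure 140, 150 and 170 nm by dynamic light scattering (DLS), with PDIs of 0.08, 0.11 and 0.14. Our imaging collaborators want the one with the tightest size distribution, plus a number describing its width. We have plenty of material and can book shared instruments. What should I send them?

A PDI is extracted from a small bend in an intensity-weighted decay, so it is easily shifted by aggregates, gives small particles little weight and carries no information on morphology. Your 0.08 formulation could therefore be the broadest of the three. Converting to √PDI won't help, because that may roughly double a narrow sample's width yet understate a mixture's. Work through these steps before choosing.

1. Image all three by transmission electron microscopy (TEM), watching for other shapes and widely varying sizes. Small spheres scatter too weakly for a good X-ray fit to rule them out.

2. Measure small-angle X-ray scattering at about 1% w/w. Get below q ≈ π/R, where R runs from the vesicle center to the middle of the membrane. Repeated fringes suggest a tight distribution, and faded ones suggest a wide one. The minimum near 2π/T comes from the membrane thickness T, so don't count it.

3. Fit a vesicle model with one Gaussian for R and another for T. Hold the PEG radius of gyration at Rg = √(contour length × Kuhn length/6). Model instrumental smearing or drop the affected points by the beamstop, since smearing also weakens fringes. Multilayered or clumped vesicles require another model.

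4. Order the formulations by σR/R, the fitted radius standard deviation over the mean. This is the number your collaborators need. Roughly 15% is relatively narrow and 30% is broad, although these guides rest on limited, model-dependent evidence, so check your fits against your micrographs.

5. Compare 2(R + T/2 + 2Rg) with the DLS z-average. Expect close agreement for uniform samples and higher DLS readings for large, broad ones. A match supports only the size.

If X-rays are unavailable, measure several hundred vesicles per formulation, ideally by cryo-TEM because drying deforms them. Meanwhile, send the z-averages and PDIs with a note that uniformity and ranking are still undetermined.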